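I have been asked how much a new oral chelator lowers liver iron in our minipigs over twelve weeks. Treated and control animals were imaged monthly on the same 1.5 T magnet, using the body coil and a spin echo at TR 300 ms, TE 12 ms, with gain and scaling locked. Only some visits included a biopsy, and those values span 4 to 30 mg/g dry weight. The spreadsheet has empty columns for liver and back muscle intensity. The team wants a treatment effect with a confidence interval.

The usual move is to convert liver/muscle ratios into iron, but that passes every fluctuation in muscle into my estimates. With locked settings, there may be hardly any scaling variation for the division to remove. Short TR and iron under about 34 mg/g are where I should most expect it to add scatter, which would widen the interval and could hide a real drug effect. Muscle would be worth considering at TR 1200 ms, though even there the advantage is small.

First, I will confirm from the scan records and phantom log that the setup really held steady. Raw intensity has arbitrary units, so a change in gain, coil, scaling or scanner would call for a reference or relaxometry.

Second, I will draw a region of about 10 × 10 mm in homogeneous liver on a central slice, clear of vessels and artifacts. Its plain mean, S, is my predictor. I will record a matching paraspinal region for comparison.

Third, I will fit ln(iron) = a + b × S to the biopsied visits, expecting a negative b. Since pigs recur, I need a mixed model with a random animal effect and residual variance that changes with signal.

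Fourth, I will fit the ratio in the same form, leave out one whole pig at a time, and plot both sets of percentage differences from biopsy. The evidence favoring liver alone is thin, so this check matters. The ratio stays only if it lowers error across our range.

Finally, I will convert every scan using exp(a + b × S), calculate each pig's change from baseline to week twelve, and compare the groups. For the interval, I will resample whole pigs within groups and repeat both the calibration and the comparison, so that calibration uncertainty reaches the answer.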